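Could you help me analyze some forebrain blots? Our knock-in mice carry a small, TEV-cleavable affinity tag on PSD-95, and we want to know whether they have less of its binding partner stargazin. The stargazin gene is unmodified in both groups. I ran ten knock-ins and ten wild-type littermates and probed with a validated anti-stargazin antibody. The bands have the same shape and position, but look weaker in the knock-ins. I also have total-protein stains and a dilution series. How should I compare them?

You can use ordinary densitometry. Extra care is needed when the protein being measured is tagged in one genotype and untagged in the other. Even a small tag can then smear the band and mimic reduced abundance, so you would run both genotypes with and without protease and rely on the cleaved samples. Your antibody detects stargazin, which is untagged in every mouse. Denaturation separates it from PSD-95, so a TEV digest would add nothing here.

Use the dilution series to confirm that your samples fall within the linear range. Subtract local background from each band and divide by the total-protein signal for its lane. If you used several gels, check that each contains both genotypes and account for gel in the analysis. Average any technical repeats so that each mouse contributes one value.

Then report mean knock-in signal divided by mean wild-type signal, with a confidence interval across animals. An interval lying wholly below one supports reduced stargazin abundance in the knock-in forebrain.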